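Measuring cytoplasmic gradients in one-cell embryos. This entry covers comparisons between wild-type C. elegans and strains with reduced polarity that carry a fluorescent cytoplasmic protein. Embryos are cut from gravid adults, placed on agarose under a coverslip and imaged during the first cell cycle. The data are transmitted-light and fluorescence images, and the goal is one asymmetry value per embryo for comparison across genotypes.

A weak mutant's gradient can depend on how old the embryo was when the coverslip first pressed on it. Compression during polarity establishment can make mutants variable while sparing wild type, so identical handling is no safeguard.

1. Ready the microscope and a 2% agarose pad before dissecting in M9, so that staging can follow mounting immediately. Log any delay.
2. Keep only zygotes at maternal pronuclear migration or beyond when covered, because these polarized inside the mother. Two stationary pronuclei may mean that polarity is still forming.
3. Replace younger or ambiguous embryos by dissecting again. Waiting only lets them polarize under pressure.
4. Select every genotype this way before viewing fluorescence, to avoid bias.
5. Image the midplane at one landmark, such as nuclear envelope breakdown, because weak gradients can fade in mitosis.
6. Subtract untagged-embryo background from the anterior and posterior window means, then divide anterior by posterior.

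The rule rests on observation of a single allele, so plot ratios against mounting stage. If the youngest accepted mutants stand apart, adopt a later cutoff for all strains and confirm with fresh embryos.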